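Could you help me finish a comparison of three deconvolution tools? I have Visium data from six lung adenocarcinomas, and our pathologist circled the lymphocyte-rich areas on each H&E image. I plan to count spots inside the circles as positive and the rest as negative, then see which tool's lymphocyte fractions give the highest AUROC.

Check your negatives first. Pathologists can overlook whole dense infiltrates, and a tool that finds one loses points for it.

Pool the uncircled spots that any tool scores unusually high. Add equally many random other spots, plus some circled ones. Have a second pathologist grade shuffled, spot-sized crops from 1 to 3 for infiltration, without seeing groups or predictions. Compare candidates with random spots using a one-sided rank-sum test.

Higher grades resembling the circled spots indicate omissions, so your ranking may mislead. Grades resembling random spots suggest real false positives. Never relabel from predictions alone.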